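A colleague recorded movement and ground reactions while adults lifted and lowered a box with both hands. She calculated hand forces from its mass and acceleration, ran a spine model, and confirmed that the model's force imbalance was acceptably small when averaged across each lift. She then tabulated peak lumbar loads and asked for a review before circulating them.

Deriving hand forces from box mass is customary, but it ignores weight still resting on the surface. In handling's first and last quarters, spinal peaks therefore tend to be overstated, by up to about 25%, and drawn towards pickup or placement. Her averaged check can miss this.

She should verify those peaks with measured hand forces, or check that the maximum vertical pelvis residual, the model's artificial balancing force, stays under 5% of peak net external force. Peaks coinciding with spikes deserve distrust. Experience elsewhere is mixed, so her own check should decide.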